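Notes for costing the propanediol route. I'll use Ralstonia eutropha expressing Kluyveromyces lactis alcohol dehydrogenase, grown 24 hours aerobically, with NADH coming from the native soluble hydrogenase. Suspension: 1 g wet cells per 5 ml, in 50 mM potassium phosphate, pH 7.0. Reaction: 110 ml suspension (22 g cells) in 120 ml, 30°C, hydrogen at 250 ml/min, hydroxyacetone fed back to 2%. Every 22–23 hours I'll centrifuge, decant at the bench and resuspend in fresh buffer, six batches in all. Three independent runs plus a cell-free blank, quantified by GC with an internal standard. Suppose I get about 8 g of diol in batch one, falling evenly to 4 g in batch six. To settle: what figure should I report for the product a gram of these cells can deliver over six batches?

An even decline gives batches of 8.0, 7.2, 6.4, 5.6, 4.8 and 4.0 g, totalling 36 g. The same 22 g of cells serves throughout, so that mass enters the denominator only once.

One possible concern is that centrifuging and decanting in air inactivates the hydrogenase, understating how reusable the cells are. Explaining the whole decline would require a lasting loss of roughly 13% at each of five transfers. That would be credible for an oxygen-sensitive enzyme, but the soluble hydrogenase of Ralstonia eutropha is oxygen tolerant and normally supports growth on hydrogen with oxygen present. Its oxidized form is readily reactivated under reducing conditions, which return with the hydrogen supply. Brief air exposure is therefore likely to matter little beside nearly six days without nutrients in hydroxyacetone and concentrated diol. Anaerobic handling is unlikely to raise the yield much.

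A second consideration is product retained in the pellet. Roughly 15 to 20 ml of liquid stays with the cells, so multiplying each final concentration by the full reactor volume would count some diol twice, at most about 4 to 5 g overall. This does not arise when the batch masses are the amounts obtained in the decanted liquid, calculated from GC concentration and measured volume, which is the natural basis for costing. Measuring that volume also accounts for feed additions and water lost to the gas stream.

Taking the stated masses as product obtained, the figure to report is about 1.6 g of 1,2-propanediol per gram of initial wet cells over six batches, or 36 g from 22 g in roughly 135 hours of reaction. For costing, that corresponds to about 0.61 kg of wet cells per kilogram of diol, before purification losses.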